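A microscopist who sees fewer spots of the damage marker galectin-8 will ordinarily assume that fewer membranes are torn. At macrophage phagosomes, the compartments holding engulfed bacteria, this can be wrong. The calcium chelator BAPTA-AM prevents the marker from gathering, so spots vanish while damage persists or worsens.

A soil ecologist may likewise take a fall in soil-derived carbon dioxide after adding sugar to mean slower decay. Yet nitrogen release can rise at the same time, possibly because microbes respire the sugar while still dismantling organic matter. In both cases, treatment can loosen the link between a process and its indicator.

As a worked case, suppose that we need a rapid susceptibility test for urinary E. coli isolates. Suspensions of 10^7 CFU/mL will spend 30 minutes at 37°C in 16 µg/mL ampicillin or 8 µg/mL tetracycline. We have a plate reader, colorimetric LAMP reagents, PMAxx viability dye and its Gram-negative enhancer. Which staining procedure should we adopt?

The indicator is again indirect: dye must enter a cell to stop its DNA amplifying. A treatment that changes entry independently of survival will be misreported. Survival corresponds to membrane damage or decay, and dye entry to marker recruitment or respiration. Too much entry makes an ineffective drug look useful, while too little hides an effective one.

Which error occurs must be learned by experiment, and few strains have been examined. Following ampicillin, enhancer can extinguish the signal of resistant cells, perhaps by acting on sublethally stressed walls. Drug-free live and heat-killed controls give no warning. Following tetracycline, susceptible cells look resistant unless enhancer is added.

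We therefore test known resistant and susceptible strains, with and without each drug, under three conditions: no dye, 25 µM PMAxx, and PMAxx with 1× enhancer. We stain for 10 minutes in darkness and illuminate for 10 minutes on ice. For each drug, we adopt whichever condition keeps exposed resistant cells near the live signal while susceptible cells turn negative, and carry both exposed controls into every run.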